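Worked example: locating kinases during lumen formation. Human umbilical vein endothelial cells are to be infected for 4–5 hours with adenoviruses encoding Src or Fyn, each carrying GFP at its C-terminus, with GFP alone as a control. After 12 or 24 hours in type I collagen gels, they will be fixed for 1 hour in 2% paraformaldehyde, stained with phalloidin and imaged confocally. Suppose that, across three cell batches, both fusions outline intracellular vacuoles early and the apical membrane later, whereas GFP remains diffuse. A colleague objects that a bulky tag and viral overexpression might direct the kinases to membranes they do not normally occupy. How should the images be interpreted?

I'll begin with what the tag could do to these particular proteins. Src and Fyn reach membranes through their N-termini, both using myristate, with a basic patch in Src and palmitate in Fyn. C-terminal GFP leaves those signals intact, and its diffuse distribution alone shows no membrane preference of its own. It could loosen regulation through the inhibitory tail and raise kinase activity, but that is more likely to alter the proportions in existing locations than to create a new address.

Next I consider the virus and expression level. Infection can stimulate pinocytosis, but the GFP control shares that exposure. Excess kinase could saturate partners and spill onto other membranes. For this to overturn the result, native kinases would have to be largely excluded from vacuoles and the apical surface. That seems unlikely, since these vacuoles derive from internalised plasma membrane, where the kinases normally reside, and contribute to the luminal surface. It does mean that a generic lipid-anchored protein might outline them too.

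Then I check the handling. Paraformaldehyde fixes lipids poorly, and any detergent used for phalloidin could extract some anchored protein, but that would tend to weaken the outlines. Collagen background, fixation fluorescence, phalloidin bleed-through and a thin rim of cytoplasm around a vacuole would also appear in the GFP cells. None explains a fusion-specific pattern that follows lumen development across three batches.

I would read the images as good evidence that tagged Src and Fyn associate with vacuolar membranes early and the apical membrane later, probably reflecting where the native kinases go. Seeing the same pattern in dim cells or by endogenous staining would answer the colleague directly. Claims of selective recruitment would need a membrane-anchored GFP comparison, and location alone does not establish activity or a requirement in lumen formation.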